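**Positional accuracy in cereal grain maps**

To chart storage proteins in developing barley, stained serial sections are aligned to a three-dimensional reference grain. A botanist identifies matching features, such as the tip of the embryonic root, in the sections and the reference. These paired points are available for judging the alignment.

Distances between paired points may mostly reflect the botanist's mistakes, and consistent mistakes survive repeated marking. Therefore, slice the reference digitally, apply realistic recorded distortions, and change the contrast. Let the software align this stack as usual while the botanist marks it blind.

With true mapping G, estimated mapping T, reference landmark a, true slice position s and mark h, report human error |G(h) − a|, software error |T(s) − G(s)| and combined error |T(h) − a| separately. Label distances from real grains as combined, and regard the simulated software error as optimistic.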